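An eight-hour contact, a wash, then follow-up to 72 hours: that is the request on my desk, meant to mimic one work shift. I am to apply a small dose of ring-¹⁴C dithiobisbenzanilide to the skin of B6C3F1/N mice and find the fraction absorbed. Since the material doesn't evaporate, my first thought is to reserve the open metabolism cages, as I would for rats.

Open cages won't do. Unlike rats, which exhale almost none, these mice turn a few percent of an oral or intravenous dose of this compound into exhaled CO₂. Label reaches CO₂ traps after skin dosing too, and whatever my animals breathe out uncounted will lower my absorption estimate.

I'm reserving individual glass chambers, each feeding two isopropanol traps followed by two 1 N NaOH traps, all iced. I'll keep them running after the wash, right to termination, and calculate uptake from excreta, trapped label and tissues, listing dose-site skin separately.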